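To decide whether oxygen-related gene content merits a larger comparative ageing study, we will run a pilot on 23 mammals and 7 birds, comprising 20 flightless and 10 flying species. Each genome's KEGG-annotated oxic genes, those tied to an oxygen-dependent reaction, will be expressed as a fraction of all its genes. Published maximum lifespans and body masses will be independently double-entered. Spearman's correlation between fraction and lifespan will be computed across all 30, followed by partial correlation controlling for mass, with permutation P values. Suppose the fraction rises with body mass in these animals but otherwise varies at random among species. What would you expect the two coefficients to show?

Larger mammals and birds generally live longer, so a gene fraction that rises with mass will inherit a correlation with lifespan even if it has nothing to do with ageing. Controlling for mass removes that shared dependence.

The ten flying species deserve a thought, because birds and bats tend to live unusually long for their size. They will loosen the relationship between mass and lifespan and so weaken the raw correlation, though they are unlikely to erase it across a broad range of sizes. To create a partial correlation, however, flight would also have to predict the oxic fraction at a given mass. Here that remaining variation is random, so the fliers' extra longevity has nothing to line up with.

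With 30 species, chance alone gives partial coefficients within roughly ±0.4 most of the time. Expect a positive raw Spearman coefficient, whose significance depends on how tightly both traits follow mass, and a partial coefficient near zero with a usually nonsignificant permutation P value. That pattern would give no reason to expand the study.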